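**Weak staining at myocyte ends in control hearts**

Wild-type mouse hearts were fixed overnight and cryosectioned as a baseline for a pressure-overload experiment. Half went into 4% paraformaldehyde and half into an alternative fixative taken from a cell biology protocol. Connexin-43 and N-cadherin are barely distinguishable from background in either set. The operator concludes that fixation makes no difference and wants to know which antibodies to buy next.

**Cause.** Matching weak images arise when two fixatives each impair staining. Long paraformaldehyde exposure probably buries epitopes. Glyoxal can avoid this, but cell protocols add acetic acid, and less than 1% can cancel the benefit in myocardium. The tie therefore says little about the antibodies.

**Remedy.** Check the alternative's label. If it is acidified glyoxal, remove the acid before replacing any other reagent.

1. Mix 3.75 mL of 40% glyoxal into 46.25 mL PBS, omit ethanol as well, and note the pH.
2. Flush new hearts with PBS, perfuse with this solution and soak them overnight at 4°C.
3. Wash, give one night each in 15% and 30% sucrose, and cryosection.
4. Treat for an hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS, then block and label.

**Confirmation.** Calculate peak intensity divided by valley intensity across the discs, including tissue given only 15 minutes of paraformaldehyde. Expect roughly a severalfold improvement over your present slides. That estimate rests on little data, especially for connexin-43, so confirm it before collecting the experimental hearts.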